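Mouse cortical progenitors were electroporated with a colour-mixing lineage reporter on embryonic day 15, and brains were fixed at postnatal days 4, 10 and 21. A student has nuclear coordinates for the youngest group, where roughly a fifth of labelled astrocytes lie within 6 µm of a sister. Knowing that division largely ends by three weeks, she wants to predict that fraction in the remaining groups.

The 6 µm criterion records where sisters sit, whenever they were born. Division creates such doublets and movement removes them, so:

Change in doublet number = pairs formed − pairs separated.

Doublets would disappear if separation continued after division stopped. In maturing cortex, however, both terms shrink together, apparently leaving many sisters stalled. Total cell number also levels off, so the fraction, 2 × doublets / labelled astrocytes, holds steady.

She should therefore predict roughly 20% at both later ages and measure division separately with Ki67. Scaling by proliferation would undershoot severalfold at day 21.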